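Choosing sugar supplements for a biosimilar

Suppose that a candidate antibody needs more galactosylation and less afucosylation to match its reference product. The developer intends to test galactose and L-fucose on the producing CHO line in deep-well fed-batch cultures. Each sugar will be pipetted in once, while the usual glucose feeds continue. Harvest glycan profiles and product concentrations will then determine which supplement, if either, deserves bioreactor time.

This screen could reject two useful supplements. Both can appear nearly inactive on top of full glucose, yet work when they replace a substantial share of it. At high replacement in plates, expect galactose to raise galactosylation, and fucose to lower complex afucosylation, by roughly a quarter relative to control. The contrast is unexplained, rests on one line without a direct comparison, and is not consistent between laboratories.

Therefore, run glucose alone, the single addition and replacement together, with replicates. If a feed normally contains an amount S of glucose, give f × S of test sugar and (1 − f) × S of glucose, specifying mass or moles. Test twofold steps down from f = 0.833 for galactose and 0.666 for fucose. Follow viability, osmolality and residual glucose, and try a smaller fraction if glucose runs out.

Fucose also reduces high-mannose glycans, so subtract these from total afucosylated glycans before normalizing. Measure titer, since high fucose costs product. Advance to bioreactors any single addition that works, or otherwise the lowest fraction giving a useful shift at acceptable titer.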